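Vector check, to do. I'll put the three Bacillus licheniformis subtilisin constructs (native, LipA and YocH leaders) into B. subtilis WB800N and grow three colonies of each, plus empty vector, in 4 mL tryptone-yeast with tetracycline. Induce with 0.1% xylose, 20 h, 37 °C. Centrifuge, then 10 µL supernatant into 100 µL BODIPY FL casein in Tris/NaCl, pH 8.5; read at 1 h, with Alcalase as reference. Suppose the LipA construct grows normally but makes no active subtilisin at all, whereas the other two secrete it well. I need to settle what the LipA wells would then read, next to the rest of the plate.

BODIPY FL casein is labelled so heavily that the dyes quench one another, and fluorescence rises as a protease cuts it into fragments. Any protease active at pH 8.5 will do that, so could the host light up the LipA wells without any recombinant subtilisin?

With wild-type B. subtilis after 20 h, it could. WB800N, however, lacks eight extracellular proteases, including AprE and NprE, which supply most of the usual activity. Some intracellular protease may escape from lysed cells, but that should be slight beside a well-secreted subtilisin in a one-hour assay. Tryptone-yeast medium has some fluorescence of its own, but it is diluted elevenfold in the well and is the same in every sample.

The empty-vector cultures also share the host, medium, tetracycline, xylose and incubation time. Since the LipA strain grows normally, there is no reason to expect much more lysis or background from it. Whatever small signal the supernatant contributes will appear in both sets of wells, and cannot make an inactive construct resemble a good secretor.

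For the comparison, I'll average the three colonies per construct and subtract the empty-vector mean. Raw readings will be above zero, because the intact substrate is not perfectly quenched and the medium adds a little. The native and YocH wells should be far brighter, as should Alcalase, with their order depending on how much enzyme each contains.

The LipA wells will read at the low empty-vector background, within colony-to-colony scatter, which is essentially zero after subtraction and well below native, YocH and Alcalase.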